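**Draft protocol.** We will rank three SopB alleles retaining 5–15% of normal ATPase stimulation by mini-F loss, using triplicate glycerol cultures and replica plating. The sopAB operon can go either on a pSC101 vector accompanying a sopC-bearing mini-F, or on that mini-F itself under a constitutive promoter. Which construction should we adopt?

**Comments.** Ranking partial defects fails whenever a little activity earns a full score. Bees extend their proboscis equally to well and poorly learnt odours presented strongly, probably because that response has reached its ceiling.

Retention is similarly undiscriminating when sopAB adjoins its centromere, even with constitutive expression, so these alleles would look nearly normal. Separate supply turns effects of sixfold or less into hundreds-fold or more, although why is unknown.

1. Adopt pSC101 supply, keeping partition and killing genes off the test plasmid.
2. Run wild type and empty vector first, adjusting expression until wild type gives full stability.
3. Select only for pSC101, and sample early.
4. Rank by loss relative to wild type, reporting native-locus rates alongside.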